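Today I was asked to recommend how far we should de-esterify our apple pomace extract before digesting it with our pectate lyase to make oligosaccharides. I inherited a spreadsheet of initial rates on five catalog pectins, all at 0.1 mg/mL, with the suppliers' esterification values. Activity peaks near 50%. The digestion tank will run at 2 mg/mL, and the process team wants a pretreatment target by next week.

A target of 50% only makes sense if methylation causes that peak and the peak persists in the tank. The spreadsheet establishes neither. Many lyases run faster on shorter pectins, so the winner might simply be the most fragmented product. Methylation also tends to move Km much more than Vmax, so an advantage in dilute solution could disappear or reverse at our loading.

I will expand to about fifteen pectins, including polygalacturonic acid and different products of similar methylation, but no rhamnogalacturonans. Each needs size-exclusion chromatography against pullulan, giving me its apparent number-average molecular weight (Mn) and exposing broad or low-mass peaks. I will measure galacturonic acid (GalA) colorimetrically, then methanol and acetate after saponification. Their molar percentages of GalA give the degrees of methylation (DM) and acetylation (DA).

Next I will collect initial rates at 235 nm with 0.5 mg/mL substrate, pH 8 and 1 mM calcium. After converting predictors to z = (value − mean)/SD, I will fit:

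rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA

The square accommodates a peak. If I am short of substrates, DA goes first, provided it is below about 4%. Before comparing the size and methylation effects, I must check that DM and Mn are not strongly correlated and refit without each pectin in turn. The evidence on size is correlational, and our enzyme may be indifferent to it. If no new products arrive, I can only compare those of similar size.

Finally, I will assay three similarly long pectins near 0, 55 and 80% DM from 0.01 to 2 mg/mL and fit v = Vmax·S/(Km + S), comparing Km and Vmax/Km. Without saturation I can quote only Vmax/Km, and falling rates may mean calcium thickening.

My recommendation will show rate against measured DM, with Mn and concentration marked. I will propose pretreatment only if its benefit survives size adjustment and remains at 2 mg/mL.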